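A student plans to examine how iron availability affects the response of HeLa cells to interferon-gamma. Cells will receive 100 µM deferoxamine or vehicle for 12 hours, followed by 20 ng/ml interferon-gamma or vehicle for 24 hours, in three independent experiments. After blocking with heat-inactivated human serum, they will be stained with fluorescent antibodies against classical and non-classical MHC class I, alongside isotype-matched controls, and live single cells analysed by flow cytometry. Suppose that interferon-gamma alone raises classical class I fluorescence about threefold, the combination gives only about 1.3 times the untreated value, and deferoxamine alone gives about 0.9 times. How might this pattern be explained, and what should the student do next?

The useful comparison is each interferon response against its own baseline. Induction is threefold normally, but only about 1.4-fold with deferoxamine (1.3 divided by 0.9).

Prolonged chelation could lower surface proteins or staining generally, but that would require a loss of more than half to turn 3 into 1.3. Deferoxamine alone costs only about 10%, which would predict 2.7 for the combination. With dead cells excluded and isotypes checked, this is a poor explanation. Reduced protein synthesis could affect induction more than resting levels, although class I turns over enough that a severe block lasting this long should also lower the baseline noticeably.

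The likeliest reading is that iron depletion blunts interferon-gamma-driven upregulation of classical class I while largely sparing basal expression. The student should next test iron dependence using deferoxamine presaturated with equimolar ferric iron, which should restore induction. Measuring the interferon-gamma receptor, early STAT1 phosphorylation, and IRF1, NLRC5 and HLA transcripts would then locate the block. Including another inducible protein, such as ICAM-1, alongside the non-classical class I results would show whether the effect is particular to classical class I or extends across the interferon response.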